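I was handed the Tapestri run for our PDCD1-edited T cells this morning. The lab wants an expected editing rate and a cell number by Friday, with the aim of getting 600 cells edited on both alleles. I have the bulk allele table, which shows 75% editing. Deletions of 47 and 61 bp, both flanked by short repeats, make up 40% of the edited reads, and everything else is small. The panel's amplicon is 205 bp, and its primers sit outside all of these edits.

My instinct is to write down 75%, but having somewhere for the primers to bind doesn't mean an allele gets called. Those deletions leave products of 158 and 144 bp, both under the rough 170 bp warning line. In droplets, deletions beyond about 40 bp can go missing from short amplicons, perhaps because they yield too few reads per cell.

So I should count only on the small indels: 0.75 × (1 − 0.40) = 45%. That assumes missed alleles get called unedited. If they are excluded instead, I get 0.45 / (1 − 0.30), or about 64%. I'll budget on 45% and label it as expected detection.

I can't fix the cell number without a pilot. I'll split one batch between bulk and single-cell sequencing, compare deletion lengths, and search the uncalled cells for the two junctions. Then I'll divide 600 by the pilot's biallelic fraction and by its genotyping rate, remembering that lost alleles also distort zygosity.

Support for this effect is limited, so if both deletions come through in proportion, I'll go back to 75%.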